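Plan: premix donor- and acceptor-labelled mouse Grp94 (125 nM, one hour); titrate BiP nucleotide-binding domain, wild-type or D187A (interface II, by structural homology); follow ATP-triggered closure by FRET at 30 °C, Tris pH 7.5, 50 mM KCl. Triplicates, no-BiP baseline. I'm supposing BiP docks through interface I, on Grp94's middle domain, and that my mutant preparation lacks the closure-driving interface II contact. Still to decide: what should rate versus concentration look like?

The straightforward expectation is that wild-type domain raises the closure rate from the no-BiP baseline along a saturating curve, while D187A docks but gives little acceleration.

The interpretation would change if D187A also spoiled docking at interface I, because a domain that never binds would look inactive too. That would require the substitution to reach a separate contact surface or disrupt the fold. A single surface aspartate changed to alanine at interface II is unlikely to do either in this stable domain. Losing the second contact may weaken overall affinity somewhat, but that is part of the intended effect. The rates will be consistent with retained docking, although they do not measure it.

The expectation therefore holds. Fit each trace for its observed rate and plot that against concentration. Wild-type should follow k = k₀ + Δk[BiP]/(K + [BiP]), where K is the half-maximal concentration and BiP is in excess over Grp94. D187A should stay at or only slightly above k₀, even at concentrations that saturate the wild-type response.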